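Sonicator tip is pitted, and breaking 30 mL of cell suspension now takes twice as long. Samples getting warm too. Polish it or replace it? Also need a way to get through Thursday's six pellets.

Replace it. Pitting bad enough to double your run time is usually beyond a useful polish, and the longer runs are probably why the samples are warming. If the end unscrews, you only need a new tip, so order two. Light frosting can be taken off with fine emery cloth, but removing much metal detunes the probe and can damage the electronics.

If it won't arrive by Thursday, borrow a compatible probe or use a French press or high pressure homogeniser. Otherwise, assuming these are E. coli pellets, let lysozyme do most of the work:

1. Freeze the pellets beforehand, then thaw and resuspend thoroughly in 5 to 10 mL of buffer per gram, at about pH 8 with protease inhibitors.
2. Add lysozyme to 1 mg/mL and leave on ice for 30 minutes. Include 0.1% Triton X-100 if your protein tolerates it.
3. Add DNase I to 10 µg/mL and magnesium chloride to 5 mM, in excess of any EDTA, and wait 10 to 15 minutes for the viscosity to drop.
4. Sonicate in an ice and water slurry at your usual amplitude, 5 seconds on and 10 off, for about 2 minutes of on time. Rotate through the six samples and keep them below 10 °C.
5. Spin a little of the first lysate, sonicate the rest for another minute, and sample again. When supernatant protein stops rising by Bradford, you have your time for the others.

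Before starting, check that the tip's joint is clean and tight, since a loose one also loses power and heats up. If it is cracked, squeals or trips the overload, skip sonication and use three freeze and thaw cycles after the lysozyme, adding the DNase last.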